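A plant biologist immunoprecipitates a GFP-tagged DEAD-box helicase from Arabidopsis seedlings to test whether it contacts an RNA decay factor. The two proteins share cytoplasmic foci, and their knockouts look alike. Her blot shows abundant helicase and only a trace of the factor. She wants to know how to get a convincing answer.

The bait is an ATPase that can keep cycling after lysis. As a simple model, let a fraction f carry the partner initially. If complexes dissolve through turnover at rate h and otherwise at rate d, then after time t, without rebinding:

partner/bait = f × exp[−(h + d)t].

The motif II E→Q mutation lowers h, but it may also lower f or raise d, even while clamping RNA. Recovery can therefore fall. Full-length wild type preserves f, so the place to lower h is at lysis. Since hydrolysis requires magnesium, substitute 1 mM EDTA and add no ATP, throughout one hour of binding at 4°C and three washes.

However, d also depends on nucleotide, which secures some partners and expels others. Hence she also needs 5 mM magnesium acetate, both alone and with ATP or AMP-PNP. Chelation raises d for metal-dependent complexes and has been tried on few helicases, so she should measure partner/bait in all three buffers and choose the best enrichment over GFP alone.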